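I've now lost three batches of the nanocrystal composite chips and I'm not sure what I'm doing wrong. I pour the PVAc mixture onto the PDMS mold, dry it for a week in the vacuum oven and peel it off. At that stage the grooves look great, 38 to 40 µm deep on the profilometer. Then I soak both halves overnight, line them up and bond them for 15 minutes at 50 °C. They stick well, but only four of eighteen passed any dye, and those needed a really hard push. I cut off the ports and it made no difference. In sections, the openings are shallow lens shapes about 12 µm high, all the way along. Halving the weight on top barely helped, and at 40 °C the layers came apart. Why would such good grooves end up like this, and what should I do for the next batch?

Most likely the grooves flatten during soaking and warming. Cast films of this composite copy the mold well but hold that shape poorly once water softens them, which explains why halving the weight barely helped. Lid sag comes second.

For the next batch, press the dried film before peeling it:

1. Heat-press film and mold together between PTFE sheets at 90 °C for one hour, then cool and peel. Press the lid on its casting slab too. This stiffens the film, possibly by densifying it. There's no established pressure, so find the lowest that lets scraps survive bonding.
2. Soak and bond as usual. Expect slightly shallower grooves initially, and judge by sections after bonding.
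3. Push air through each submerged chip, accepting only those that bubble solely at the outlets.

If they still close, profile uncovered offcuts after soaking, soaking plus warming, and dry heat. If all keep their depth, use a thicker lid with spacers. Otherwise, try bonding dry under light pressure (50, 60 and 70 °C for two to five minutes, heating from the lid side), making only the lid tacky with a thin, nearly dry PVAc coat, or bonding around a removable 40 to 50 µm wire.

Before committing a batch, keep one chip in saline at its working temperature for a week and recheck flow and sections. For implants, aim for about 50 µm wide, since a wider softened roof can stick to the floor even after pressing. If it closes in use, try more nanocrystals or embedded thin-walled tubing.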